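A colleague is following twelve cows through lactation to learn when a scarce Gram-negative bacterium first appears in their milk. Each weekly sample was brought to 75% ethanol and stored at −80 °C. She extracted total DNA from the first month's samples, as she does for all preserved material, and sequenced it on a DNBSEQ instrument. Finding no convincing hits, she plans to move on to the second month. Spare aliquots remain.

Those negatives say little, because cow DNA usually takes over 95% of such reads on any sequencer. She should try HostZERO host depletion, which can work even after ethanol storage. Pellet the spares, remove all the ethanol, resuspend in PBS, and deplete before bead beating. Evidence for ethanol tolerance is narrow, so first process split samples both ways, including unspiked milk and milk spiked before preservation. Adopt depletion if target reads per million rise well clear of background. Sequence kit blanks too, since reagent DNA can imitate a gain in Pseudomonadaceae.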